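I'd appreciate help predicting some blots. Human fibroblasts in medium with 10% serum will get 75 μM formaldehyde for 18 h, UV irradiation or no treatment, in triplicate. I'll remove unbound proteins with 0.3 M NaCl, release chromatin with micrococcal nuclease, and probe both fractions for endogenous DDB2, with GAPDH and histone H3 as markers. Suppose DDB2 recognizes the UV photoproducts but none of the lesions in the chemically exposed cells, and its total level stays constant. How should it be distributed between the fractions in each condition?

DDB2 should be mostly in the salt-extracted fraction in both untreated and formaldehyde-treated cells, with the same faint chromatin band in each. In cells harvested soon after UV, it should shift clearly into the nuclease-released chromatin fraction, with a matching loss from the soluble fraction. GAPDH should stay soluble and H3 should stay with chromatin throughout.

The reason is that 0.3 M NaCl removes DDB2 that is only sampling DNA, whereas DDB2 bound tightly to photoproducts largely resists extraction. The size of that shift will depend on the UV dose.

Formaldehyde could conceivably trap DDB2 covalently, but it would have to capture a sizeable share of the protein to alter your blot. Your 75 μM is roughly 4,000 times below a 1% fixative, and over 18 hours it is also consumed by serum components and cellular metabolism. The sparse crosslinks that form will involve too little DDB2 to give a visible shift. Expect only the UV samples to show a rise in chromatin DDB2 relative to H3.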